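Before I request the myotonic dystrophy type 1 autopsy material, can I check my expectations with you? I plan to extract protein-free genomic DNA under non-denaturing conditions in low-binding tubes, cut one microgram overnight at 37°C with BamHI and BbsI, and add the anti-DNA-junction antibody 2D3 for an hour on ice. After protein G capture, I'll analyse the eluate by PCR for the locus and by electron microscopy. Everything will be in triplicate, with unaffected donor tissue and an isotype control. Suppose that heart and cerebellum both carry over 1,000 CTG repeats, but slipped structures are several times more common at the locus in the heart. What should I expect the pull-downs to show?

The antibody recognises DNA junctions, so recovery of the locus should depend on how many of its fragments carry a slip-out. Both tissues have very long repeats, but a long, perfectly paired duplex gives 2D3 little to bind. With equal input, heart should supply more capturable molecules.

What I'd wonder about is whether the structures could form or disappear during preparation. Making slipped DNA generally requires the strands to separate and reanneal out of register, and you're avoiding denaturation. An overnight digest at 37°C is far below the melting temperature of this GC-rich tract. Existing slip-outs are stabilised by hairpin pairing and should largely survive, while cutting outside the repeat keeps them within their flanking duplex. Both tissues also get identical handling, so I see no good reason for it to create or erase a several-fold difference.

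For the readout, amplify beside the repeat on the same fragment and compare with input before the PCR plateaus. Microscopy will show the shapes of captured molecules, while PCR identifies the locus.

I'd expect clear enrichment of the locus from patient heart, a weaker signal from cerebellum, and signals near background from unaffected tissue and the isotype control. Captured slipped molecules should look kinked or branched, and the heart should yield more of them, with its PCR recovery roughly several times that of cerebellum.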